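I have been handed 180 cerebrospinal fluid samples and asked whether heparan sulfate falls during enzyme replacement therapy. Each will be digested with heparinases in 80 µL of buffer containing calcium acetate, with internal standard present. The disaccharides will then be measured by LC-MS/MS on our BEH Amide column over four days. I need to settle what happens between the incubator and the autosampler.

Ordinarily I would just heat and filter, but that leaves free calcium, the presumed reason this column can quickly lose separation. Overlapping isomers could inflate my results. So once digestion ends, I will protect the column with 4.2 µL of 50 mM EDTA per well, including calibrators and blanks, checking that the resulting 2.5 mM exceeds calcium plus magnesium. Then I will heat and filter through regenerated cellulose, since polyethersulfone and polypropylene plates can leach polymers. The evidence for protection is thin, so I will follow isomer resolution in a pooled control.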